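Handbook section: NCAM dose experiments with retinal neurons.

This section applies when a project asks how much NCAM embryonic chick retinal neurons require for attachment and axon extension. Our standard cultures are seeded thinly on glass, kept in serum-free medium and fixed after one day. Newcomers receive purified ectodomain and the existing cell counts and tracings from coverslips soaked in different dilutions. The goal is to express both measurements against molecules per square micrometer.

Do not derive this curve from soaked coverslips. Glass itself permits growth, probably through cell-released proteins, and can conceal NCAM's contribution.

1. Use hexagonal patterns of 5 nm gold dots at several spacings from 30 to 140 nm, because spacing fixes the dose. At one molecule per dot, a spacing of d nanometers gives 1.155 × 10⁶/d² molecules/µm². Confirm d by electron microscopy.
2. Treat the exposed glass with polyethylene glycol (PEG) silane. This is the essential step, since it removes competing adhesion.
3. Add thiol-nitrilotriacetic acid and then nickel, so that the dots capture His tags.
4. Incubate overnight at 4°C with 1 µg/mL ectodomain in PBS, His-tagged at the membrane-proximal end for consistent orientation. Remove unbound protein with five 15-minute washes before seeding.
5. Reject batches in which cells settle on PEG alone or staining and axons cross the pattern boundary, because passivation has failed.
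6. Include laminin to verify growth capacity and uncoated glass to test for background, which not every lab finds troublesome.
7. Score attachment and extension independently, because their density requirements can differ.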